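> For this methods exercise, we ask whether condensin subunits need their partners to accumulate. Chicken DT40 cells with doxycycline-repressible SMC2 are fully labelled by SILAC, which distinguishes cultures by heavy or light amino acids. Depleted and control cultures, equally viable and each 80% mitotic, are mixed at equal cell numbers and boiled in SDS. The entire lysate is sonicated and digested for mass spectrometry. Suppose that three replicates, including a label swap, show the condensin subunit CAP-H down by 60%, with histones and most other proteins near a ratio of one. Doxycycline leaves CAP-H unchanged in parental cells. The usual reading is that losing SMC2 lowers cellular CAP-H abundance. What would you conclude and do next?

I have a SILAC ratio, and it measures abundance per cell provided that the mixing is fair and the protein is recovered equally from both cultures. Is there anything about losing SMC2 that would break either condition?

My first thought is localization. I know that CAP-H binds SMC2 within condensin I and depends on the complex for normal chromosome loading. In isolated chromosomes, a fall could just mean that it had moved into the cytoplasm. Here, though, whole cells are mixed, boiled in SDS and sonicated, and everything is digested. There is no discarded fraction in which displaced CAP-H could hide.

Next I wonder whether the populations differ. Condensin loss disturbs mitosis, which could change protein levels through cell cycle position or death. Yet both cultures are 80% mitotic and equally viable. Histones and most other proteins also sit near one, so unequal mixing, cell size or ploidy cannot plausibly account for a selective 60% drop.

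Could the label or the drug be responsible? Incorporation is complete, and the effect survives a label swap, which disposes of an isotope artefact or a light contaminant. Doxycycline does nothing to CAP-H in parental cells, so I can drop that too.

CAP-H is phosphorylated in mitosis, and altered modification could lower the signal from particular peptides. But an ordinary protein ratio pools several peptides, and the mitotic fractions match. Nothing here suggests the widespread modification change needed to mimic so large a loss.

That leaves the scope of the claim. Degradation of an unpartnered subunit is my best guess at the mechanism, from how protein complexes often behave, although these data cannot distinguish it from reduced synthesis. The exercise only asks whether the partner is needed for accumulation, and either mechanism gives the same answer.

I am therefore quite sure the usual reading holds. I would write up the result without further experiments: in these predominantly mitotic DT40 cells, CAP-H needs SMC2 to accumulate normally, falling to about 40% of its control abundance upon depletion.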